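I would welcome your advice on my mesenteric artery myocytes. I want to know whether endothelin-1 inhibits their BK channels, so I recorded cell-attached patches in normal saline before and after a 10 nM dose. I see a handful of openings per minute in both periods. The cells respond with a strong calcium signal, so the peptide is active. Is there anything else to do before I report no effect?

Yes, repeat the experiment with calcium already held high. Endothelin's calcium rise activates BK channels and could conceal inhibition, while your baseline leaves almost nothing to inhibit. Add 1 µM ionomycin in saline containing 1.8 mM calcium, record a stable plateau, then add endothelin with ionomycin still present. Using NPo, the mean number of open channels, calculate inhibition as 1 − NPo(both)/NPo(ionomycin). Confirm by imaging that calcium rises no further. Avoid removing calcium, which the inhibitory pathway may need. Any inhibition you measure applies to imposed high calcium.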